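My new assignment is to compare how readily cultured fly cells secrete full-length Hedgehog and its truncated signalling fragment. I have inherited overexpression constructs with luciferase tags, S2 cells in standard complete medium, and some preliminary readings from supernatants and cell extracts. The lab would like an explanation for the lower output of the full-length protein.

Most people would divide medium by lysate and credit the gap to the anchor. But Hedgehog needs cholesterol to cleave itself, these cells make none, and serum can fall short. I could be counting trapped precursor as anchored protein.

I will give both cultures 1× water-dispersible cholesterol for five days before induction and throughout expression, keeping unsupplemented wells for comparison. Then I will blot for cleavage and remeasure release. If both improve for full-length Hedgehog while the fragment's release does not, inadequate cholesterol modification explains part of the gap.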